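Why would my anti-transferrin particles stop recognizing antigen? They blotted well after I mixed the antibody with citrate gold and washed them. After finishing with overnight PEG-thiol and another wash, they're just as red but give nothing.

Most likely the PEG-thiol displaced your antibody. Thiols bind gold strongly, and an excess overnight can strip adsorbed protein even though it went on first, while the PEG keeps the particles red. This varies with the antibody and conditions, so check before remaking. Next likeliest is that long PEG, especially 5 kDa or more, is masking antibody that remains. A failed blot comes third.

Spot transferrin and an anti-species secondary on one strip, and run pre-PEG particles in parallel, freshly made if necessary.

1. If the PEG particles miss both spots, suspect displacement. Antibody in the PEG-step supernatant, by ELISA or blot, distinguishes this from complete masking. Remake with just 15 to 30 minutes of PEG, trying roughly 0.1, 0.5 and 1 molecule per square nanometer of gold, and wash promptly.
2. If they bind only the secondary, antibody remains but is masked or inactive. Use less PEG, at 1 to 2 kDa.
3. If the pre-PEG particles also miss transferrin, replace the antigen and blot buffers.

Choose the lowest PEG dose that keeps both signal and stability in your working buffer. For blots alone, skip PEG and block with 1% BSA.

If you need dense PEG, give the antibody its own sulfur anchor. React it with 2.5 equivalents of 5 kDa orthopyridyl disulfide-PEG-NHS ester (pH 8.6, overnight, 4 °C), mix with bare gold for two hours, then backfill, wash and blot again. Alternatively, coat first with a carboxyl/methoxy PEG-thiol mixture, then couple the antibody with EDC/sulfo-NHS so it's covalently held on the outside.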